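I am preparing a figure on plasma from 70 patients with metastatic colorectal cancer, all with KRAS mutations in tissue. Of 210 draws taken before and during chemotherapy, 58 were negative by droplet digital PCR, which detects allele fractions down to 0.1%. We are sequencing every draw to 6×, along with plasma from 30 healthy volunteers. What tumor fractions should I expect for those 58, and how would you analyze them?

A quick calculation would double 0.1% and put all 58 below 0.2%, which could be badly wrong. A negative droplet digital PCR (ddPCR) result concerns only the KRAS site, and some of those draws may carry substantial tumor signal elsewhere. Separately, ichorCNA sometimes levels off around 5% despite 6× coverage, low-purity initialization and a normal panel. In many other datasets it reads under 3% or zero, even with tumor DNA present.

First, let your axis run from zero into the tens of percent.

Second, and most importantly, establish how low your own pipeline reads. Keep some volunteers out of the normal panel and score them alongside patient draws with independent evidence of low burden. Patients can sit a few percentage points above volunteers, so you need both.

Third, divide the positive draws into quartiles of allele fraction and correlate the assays within each. A good overall correlation can come entirely from the highest samples. Wherever ichorCNA stays flat as ddPCR declines, label its estimates unquantifiable.

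Fourth, flag negatives clearly above your floor as possible ddPCR misses. Check them against tissue copy number, adjacent draws and clinical course. The chance that no mutant molecule entered the reaction is about exp(−300 × nanograms assayed × expected allele fraction). With 5 ng and an expected fraction of 0.06, that is exp(−90), so insufficient input would be no explanation.

Fifth, if you need numbers below the floor, add fragment lengths. In 5 Mb bins, compute GC-corrected ratios of short (100–150 bp) to long (151–220 bp) fragments. Feed their first two principal components, chromosome-arm aneuploidy summaries and the weights of a normal mixture fitted to fragment lengths into a random forest trained on ddPCR allele fraction. It predicts roughly half the tumor fraction for a diploid heterozygous mutation.

Finally, test that model with entire patients withheld, examining low values on their own. It shares reads and copy number information with ichorCNA, so agreement between them is not independent proof.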